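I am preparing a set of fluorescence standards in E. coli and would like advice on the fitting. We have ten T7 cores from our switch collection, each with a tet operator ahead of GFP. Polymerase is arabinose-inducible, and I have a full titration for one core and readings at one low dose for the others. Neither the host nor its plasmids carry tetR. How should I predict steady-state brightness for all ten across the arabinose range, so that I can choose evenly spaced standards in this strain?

An ordinary activation curve will do this job. Operator-bearing T7 promoters need more care when you predict their repressed output, because a leak proportional to polymerase level over the core's activation constant survives saturating repressor. A floor measured on one core then fails for another. Your cells make no TetR, however, so the operators are unoccupied and there is no repressed state to predict. You need neither repression parameters nor a leak coefficient.

1. Convert arabinose dose to relative polymerase level, T, using a reporter expressed from the same cassette. Keep the medium and growth phase the same throughout.
2. Measure each construct in cells lacking the polymerase. This gives the background and reveals any host promoter created by the operator or its junction with the core. Drop such a construct or give it its own background value.
3. Fit the full titration to G = β + αx^m/(1 + x^m), with x = T/K_A. Here G is brightness, β is background, α is the maximum above background and K_A is the core's activation constant. Fit m instead of fixing it at 1, since a value near 1.3 tends to suit T7.
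4. Share α, β and m across the set. For each other core, calculate y = (G − β)/α from its low-dose reading, and then K_A = T[(1 − y)/y]^(1/m). If a reading is close to background or to the maximum, repeat it at a more informative dose.
5. Calculate the ten curves and select core and dose combinations that are evenly spaced in log brightness. Favor doses at which a small pipetting error changes output little.
6. Check a weak core and a strong core at a dose not used in their fits, comparing on log axes. If they agree with the curves, grow your chosen standards and record their measured brightness as the assigned values.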